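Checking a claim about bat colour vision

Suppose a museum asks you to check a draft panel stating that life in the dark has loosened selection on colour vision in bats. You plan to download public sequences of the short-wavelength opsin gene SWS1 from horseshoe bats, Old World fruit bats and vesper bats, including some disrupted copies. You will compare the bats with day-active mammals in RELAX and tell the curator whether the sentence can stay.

The label "bats" covers three families, and RELAX will fit them a single selection intensity, K. That value can indicate intensification (K above 1) while one family is significantly relaxed (K below 1). Test each family against the same day-active mammals, keeping the other bats out of the reference, and correct for three tests. Compare each K with the pooled value. If the directions agree, judge the panel by the pooled result. If families shift significantly in opposite directions, ask the curator to replace the sentence with one that names the families.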